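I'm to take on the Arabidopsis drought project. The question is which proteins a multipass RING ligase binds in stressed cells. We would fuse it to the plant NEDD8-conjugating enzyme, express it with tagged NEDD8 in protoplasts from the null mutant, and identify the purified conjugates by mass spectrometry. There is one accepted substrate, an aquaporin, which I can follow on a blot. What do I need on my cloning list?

My instinct is to keep everything except the RING, since an aquaporin lives in the membrane. But that reasoning fails for mammalian gp78. Its RING-deleted fusion is expressed and still labels poorly, while small cytosolic fusions containing CUE label more and reach a membrane-anchored substrate. If I clone only the long form, I could end up with almost nothing to identify.

I can't simply assume that short wins, either. No one knows the cause, the pattern isn't established in plants, and my ligase might recognize the aquaporin within the bilayer.

So I need both kinds, tested together in mutant protoplasts with tagged NEDD8. Unfused ligase will be my baseline, and the free conjugating enzyme and a binding-defective fusion will show me the background. I'll blot for expression, total conjugates and NEDD8 on the aquaporin. A darker smear by itself won't persuade me.

I'll order the RING-free cytosolic fragments and the full RING deletion together. Whichever ones boost overall labeling and also modify the aquaporin go to proteomics, and if they all fail, I'll redesign.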